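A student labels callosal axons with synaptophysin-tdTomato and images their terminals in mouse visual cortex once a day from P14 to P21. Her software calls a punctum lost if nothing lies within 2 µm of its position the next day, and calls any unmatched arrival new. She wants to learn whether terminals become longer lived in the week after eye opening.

**1. Would a falling loss rate establish that terminals live longer?**

No. Young puncta move, split and merge within minutes, and one that slides beyond 2 µm registers as both lost and new. Travel decreases with age, so the inflation is probably greatest near P14 and could create a decline by itself.

**2. Could she rescue the analysis by keeping only large puncta or allowing 10 µm?**

Neither works. She should expect something like a tenth of large puncta to move within five minutes, and a generous radius confuses neighbors. The resulting daily error is unmeasured, so she has no correction factor to apply.

**3. What should she measure?**

She should count the same volume daily with fixed settings, calculate D = count/volume, and report net change as 100 × (D₂ − D₁)/D₁ for each field. To follow individuals and check mobility in her own preparation, she needs stacks every 30 seconds for up to 30 minutes at each age, scored for movement by size class, splitting and merging.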